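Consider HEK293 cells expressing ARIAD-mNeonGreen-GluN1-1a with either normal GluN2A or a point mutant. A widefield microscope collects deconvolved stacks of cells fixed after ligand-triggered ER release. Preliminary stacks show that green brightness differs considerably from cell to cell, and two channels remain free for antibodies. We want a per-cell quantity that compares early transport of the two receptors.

Immunolabel the extracellular tag on unpermeabilized cells 60 minutes after release. Golgi content roughly equals influx times residence time, so export need not produce enrichment. Expect flat GM130 overlap for GluN1/GluN2A, although GluN1/GluN3A accumulates.

If a cell holds N tagged subunits with fraction f exposed, background-subtracted staining is S = aNf and native fluorescence is G = bN, where a and b are detection constants. Thus S/G = (a/b)f, and dividing by released wild type leaves relative surface delivery.

The flat-curve premise is not found everywhere, so test it with wild-type Golgi and surface time courses.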